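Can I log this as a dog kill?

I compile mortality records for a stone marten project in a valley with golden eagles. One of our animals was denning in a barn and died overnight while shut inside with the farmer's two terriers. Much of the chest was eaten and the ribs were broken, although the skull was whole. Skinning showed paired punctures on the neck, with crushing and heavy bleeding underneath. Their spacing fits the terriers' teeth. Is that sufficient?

Yes. Eaten remains are harder to read when they lie outdoors, where an eagle can consume the wounds it made and snip through ribs. There you would look in the victim's mouth for feathers from biting back, although that clue is tentative in martens. Yours died inside a closed barn, beyond any eagle's reach, so normal bite assessment applies. Paired, crushing punctures indicate canine teeth, and the hemorrhage shows that the marten was bitten alive. Log a dog kill, and file your measurements with scaled photographs.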